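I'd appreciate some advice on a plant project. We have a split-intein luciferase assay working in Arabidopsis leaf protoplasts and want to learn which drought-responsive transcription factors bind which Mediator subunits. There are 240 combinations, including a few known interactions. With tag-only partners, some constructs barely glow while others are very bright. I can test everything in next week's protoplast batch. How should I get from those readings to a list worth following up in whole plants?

The most useful addition is a set of several dozen pairs that should not interact. Abundant proteins give more background light, but the increase can fall well short of proportional. Dividing by the tag-only signals would then push dim non-binders upward and bright binders downward.

1. Make the negatives by pairing your constructs with unrelated plant proteins, covering the same range of tag-only products as your candidates.
2. Read negatives, candidates, known interactions and every tag-only control in that one batch.
3. For each pair, calculate x = log10(bait tag-only signal × prey tag-only signal) and y = log10(pair signal).
4. Fit y = α + βx to the negatives only, so that real binding cannot lift the baseline.
5. Sort by y − α − βx, and pursue candidates above the negatives' 95th percentile.

Evidence for this correction is narrow and may not carry over to protoplasts. Hold some negatives out of the fit and confirm that they score around zero throughout the range. Also check whether your known interactions stand out better than they do after division.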